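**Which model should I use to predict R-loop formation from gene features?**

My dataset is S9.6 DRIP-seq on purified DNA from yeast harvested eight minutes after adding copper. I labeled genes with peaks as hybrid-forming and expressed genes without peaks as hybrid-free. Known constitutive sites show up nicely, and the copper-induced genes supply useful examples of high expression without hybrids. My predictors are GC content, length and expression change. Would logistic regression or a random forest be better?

Those highly expressed negatives were switched on just minutes before harvest. DRIP can fail at such genes despite good constitutive peaks, likely because their hybrids don't withstand unfixed extraction. Either model could end up learning which hybrids survive purification.

Mark them unknown and relabel using R-ChIP: formaldehyde-fix copper-treated cultures expressing tagged RNase H1, fragment the chromatin, immunoprecipitate the enzyme and quantify bound DNA. Count genes as probable positives when they exceed uninduced, intergenic and copper-treated empty-vector levels. The benefit is unconfirmed for copper induction, so try a few loci by qPCR before resequencing.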